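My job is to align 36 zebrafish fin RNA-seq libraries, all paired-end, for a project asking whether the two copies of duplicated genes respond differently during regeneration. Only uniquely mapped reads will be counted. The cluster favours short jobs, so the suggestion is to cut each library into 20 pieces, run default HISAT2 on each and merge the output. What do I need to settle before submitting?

Most people would run one library both ways, see matching alignment rates and carry on. That would tell me almost nothing about the reads I intend to count. HISAT2 run on pieces calls some reads unique that it would place at several sites in a whole-library run. At around 8–32 pieces of paired-end data, unique reads gain 1–2% and secondary alignments lose up to about a tenth, while the rate moves less than 0.1 percentage point.

That is known for version 2.1.0 on deep human data with roughly 100-base reads. I have no figure for zebrafish or for gene counts, so I need my own comparison.

First, I will align a typical library whole, and then do it again to see how much ordinary reruns differ. Next, I will align it in 20 pieces, holding the version, index, options and threads per process fixed. From all three outputs I will take unique reads, secondary alignments and positions. Above all, I will calculate the count ratio between gene copies, since our conclusion rests on it. If the pieces differ no more than the reruns do, or too little to alter that conclusion, I can divide the other libraries.

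A larger gap would tell me that dividing matters, without telling me which output is right. I must not count extra unique reads as a win.

In that case I will try a fix that nobody has yet shown to work: turn off junction learning with `--no-temp-splicesite`, give every run one trusted junction list and redo the comparison. I will also compare spliced reads with my default whole-library run, because the new runs could agree by both missing unlisted junctions. If the gap still matters, or junctions we need vanish, all 36 libraries go through whole on default settings.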